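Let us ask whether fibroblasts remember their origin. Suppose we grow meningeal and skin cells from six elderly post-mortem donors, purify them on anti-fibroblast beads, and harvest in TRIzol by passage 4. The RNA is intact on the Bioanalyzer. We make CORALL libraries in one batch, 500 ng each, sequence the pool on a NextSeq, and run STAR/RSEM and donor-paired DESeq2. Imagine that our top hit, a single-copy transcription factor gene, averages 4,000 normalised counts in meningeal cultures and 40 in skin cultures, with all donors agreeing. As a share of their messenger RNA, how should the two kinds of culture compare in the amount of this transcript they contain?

The counts give a ratio of 100, and the question is whether anything besides transcript abundance differs enough between the cultures to distort it. Gene length, GC content and priming preferences largely cancel because the same gene is compared in libraries made together from intact RNA. A single-copy gene should pose little mapping ambiguity. Different isoforms could alter the counts per molecule, but usually modestly, and RSEM's effective lengths can correct for this.

The assumption least certain to cancel is the denominator. DESeq2 scales samples to the typical gene, whereas a share of messenger RNA is measured against the total. If one culture devoted much more of its output to collagens and other abundant transcripts, the two measures would diverge. However, even if such transcripts rose from 10% to 30% of the total, the ratio would shift only about 1.3-fold. Erasing the difference would require one culture's messenger RNA to be about 99% something else, which is implausible for two early-passage fibroblast populations. Differences in total RNA per cell do not affect a share.

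Background also fails to cancel, since a few stray reads matter more at 40 than at 4,000. Residual genomic DNA or index misassignment could contribute to the skin value. Misassignment would need to approach 1% to explain all of it, well above what is usual with unique dual indexes, and a single-copy locus should collect few reads from trace DNA. Either would tend to make the measured ratio slightly conservative.

The meningeal cultures should therefore contain roughly 100 times as much of this transcript, as a share of their messenger RNA, as the skin cultures. The exact multiple is limited mainly by the smaller skin count, but a difference of about two orders of magnitude is the sound reading.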